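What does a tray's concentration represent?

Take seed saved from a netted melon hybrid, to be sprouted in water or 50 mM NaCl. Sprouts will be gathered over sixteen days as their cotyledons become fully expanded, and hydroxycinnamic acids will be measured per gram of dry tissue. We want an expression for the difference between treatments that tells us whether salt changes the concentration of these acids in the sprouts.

Let early and late sprouts have concentrations E and L, and let w be the late fraction of dry mass. Amounts add, so a combined extract measures

C = (1 − w)E + wL.

In melon, L averages about 4E for these acids, despite the matching stage. Hence C ≈ E(1 + 3w). Salt can increase w. If, for illustration, w rose from one sixth to one third, C would rise from 1.5E to 2E with neither cohort's chemistry changing.

More generally, using primes for salted trays,

C′ − C = (1 − w′)(E′ − E) + w′(L′ − L) + (w′ − w)(L − E).

The first two terms contain the cohorts' responses, which can differ. The third reflects only the changed mixture. One combined reading cannot distinguish them.

Separate sampling follows from this algebra, although it has yet to be evaluated against pooling experimentally. Count, weigh and assay each tray's early and late picks individually, recording their shares and dates. Fit treatment, cohort and their interaction with a random tray term, and report E′ − E and L′ − L as the salt responses.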